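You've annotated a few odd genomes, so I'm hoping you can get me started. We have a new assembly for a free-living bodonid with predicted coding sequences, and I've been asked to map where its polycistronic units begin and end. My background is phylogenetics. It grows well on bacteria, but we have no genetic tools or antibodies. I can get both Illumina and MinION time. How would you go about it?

I'd start with the coding strands you already have. Kinetoplastid genes run in long same-strand blocks, so strand switches give you a first map without any experiments.

1. Remove bacterial contigs, then plot genes by strand. Call divergent switches as candidate starts and convergent switches as candidate ends. Begin with runs of at least five genes, checking shorter interruptions for homology, since spurious ORFs create false switches. Treat contig ends as unresolved.

2. Annotate tRNA, rRNA and snRNA genes. These often separate units in trypanosomatids and can flag boundaries within a same-strand block.

3. Sequence stranded poly(A) libraries from three growing cultures, at about 30 million Illumina read pairs each. Poly(A) selection removes most bacterial RNA, and harvesting as the prey thins out helps too.

4. Identify the spliced leader from recurring soft-clipped read ends, then map its acceptor sites with a tool such as SLaPMapper. This validates your genes and their orientation. Leader and poly(A) sites mark RNA processing at each gene, so don't read them as transcription starts and stops. Coverage steps also largely reflect mRNA stability.

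5. Use the MinION for native genomic DNA, aiming for roughly 50-fold bodonid coverage, and check that reads span each switch. Keep the raw signal. Comparison with amplified DNA may reveal modifications consistent with base J, which marks many trypanosomatid termination sites, though this would be exploratory in your organism.

If you need experimental evidence for starts, particularly within blocks, try sequencing small RNAs with and without 5' polyphosphatase treatment to identify triphosphorylated primary ends. This needs no genetics, but bacterial RNA will consume many reads. ChIP for acetylated H4 is another option if a commercial antibody cross-reacts, which is uncertain with such divergent histones.

Finally, use your phylogenetics to compare boundaries with Bodo saltans and trypanosomatids wherever synteny survives. Report the units as predicted, with the evidence for each boundary.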